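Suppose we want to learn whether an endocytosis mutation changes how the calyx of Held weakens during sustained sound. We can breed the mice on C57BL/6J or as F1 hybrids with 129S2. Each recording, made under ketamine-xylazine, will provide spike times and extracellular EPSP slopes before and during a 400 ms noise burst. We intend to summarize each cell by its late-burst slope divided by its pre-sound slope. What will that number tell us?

Let strength be proportional to the available resource R. Each spike removes a fraction f, and the deficit refills with time constant τ. At firing rate r,

dR/dt = (1 − R)/τ − frR.

At steady state, R = 1/(1 + fτr). The cell fires at rate s in silence and rate e during sound, so our number is

Q = (1 + fτs)/(1 + fτe).

Reading Q as a pure synaptic property ignores s. The visible depression is

1 − Q = fτ(e − s)/(1 + fτe).

This is the depression of a rested synapse multiplied by (1 − s/e). At matched rates, any genotype difference shrinks by that same factor, so we need s to be small.

We should therefore breed on C57BL/6J and record at 30–60 days, after checking hearing. The hybrids have about twice the spontaneous rate and show hardly any additional depression. We should also plot Q against s, confirm that s and e are comparable between genotypes, and analyze cells under 20 Hz separately as the most sensitive group.

The model is approximate, tonic depression is inferred, and strain data are sparse. Early controls should be used to check that Q really rises with s.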